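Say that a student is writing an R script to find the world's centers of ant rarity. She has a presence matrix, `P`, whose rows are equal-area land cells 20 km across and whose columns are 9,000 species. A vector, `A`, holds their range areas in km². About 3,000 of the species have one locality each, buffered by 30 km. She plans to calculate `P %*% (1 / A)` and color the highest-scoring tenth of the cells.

**1. How do the smallest areas arise, and what will they do to her map?**

An ant recorded at one locality has no outline to measure, so it receives a circle of 2,827 km². Its reciprocal is about 35 times that of a 100,000-km² range. Thousands of these circles will dominate, creating many tiny, separate centers that may or may not represent true endemism.

**2. What should she write instead?**

She should add a constant to every area, which here reduces that ratio to 2.5.

```r
c_km2 <- 60000
score <- as.vector(P %*% (1 / (A + c_km2)))
center <- score >= quantile(score, 0.9)
```

**3. How should she settle on the constant?**

She should loop over 0, 15,000, 60,000 and 120,000, plotting record density and known endemic areas with each result. Too high a value makes the score resemble `rowSums(P)` in pattern. Specks whose ants are absent from well-surveyed neighboring cells call for little or no damping. For specks at collecting sites ringed by unsampled cells, she should use a constant that makes them fade while known small centers stay colored.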